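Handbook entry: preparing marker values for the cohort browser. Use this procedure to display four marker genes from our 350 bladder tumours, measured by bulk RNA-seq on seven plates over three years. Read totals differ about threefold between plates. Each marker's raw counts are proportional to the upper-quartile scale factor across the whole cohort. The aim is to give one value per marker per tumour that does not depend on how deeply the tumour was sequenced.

1. Match the method to the genes. Scaling fails when counts rise faster than library size, stay flat or fall, as many genes' counts do in tumours. These four markers are proportional to the scale factor throughout the cohort, which is exactly the case that ordinary scaling handles.

2. Divide each marker's raw count by that tumour's upper-quartile factor. Because the count and the factor grow in step, division cancels the depth dependence.

3. Multiply all values by the same convenient constant, and take logs if the display needs them. This makes the numbers readable and keeps tumours comparable.

4. Record which genes and which purpose the table covers. A later co-expression analysis across these plates would involve non-proportional genes, and scaled pooled cohorts show false correlations and miss real ones. That job would call for gene-by-gene correction with RUV-III and pseudo-replicates.

5. Upload the four scaled markers as usual. The request is to remove their dependence on depth, and step 2 has met it.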